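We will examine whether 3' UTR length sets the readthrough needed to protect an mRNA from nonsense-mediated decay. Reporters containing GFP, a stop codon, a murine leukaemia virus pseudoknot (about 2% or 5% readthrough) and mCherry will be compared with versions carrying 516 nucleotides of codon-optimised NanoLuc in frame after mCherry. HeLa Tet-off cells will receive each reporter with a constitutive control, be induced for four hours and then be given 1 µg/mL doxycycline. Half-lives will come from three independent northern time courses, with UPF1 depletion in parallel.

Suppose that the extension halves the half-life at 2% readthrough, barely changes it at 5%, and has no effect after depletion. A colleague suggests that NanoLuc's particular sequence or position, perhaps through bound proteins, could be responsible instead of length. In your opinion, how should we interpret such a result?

I'll follow the transcript from its synthesis to the band. After the four-hour pulse, it could first be altered by processing, because codon optimisation can introduce cryptic splice sites. A splice downstream of the GFP stop could deposit an exon junction complex and cause UPF1-dependent decay unrelated to length. But to halve the measured half-life, this would have to affect much of the band being quantified. A sizeable deletion would show on the northern, especially after UPF1 depletion, so a single band of the expected size makes this unlikely.

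In the cytoplasm, most ribosomes stop after GFP and leave the extra 516 nucleotides untranslated and available to UPF1. The few that read through traverse both mCherry and NanoLuc, displacing UPF1, and terminate ahead of the same final UTR. The extension therefore enlarges the region that needs clearing. Could it also lower readthrough? It lies roughly 700 nucleotides beyond the pseudoknot, so a substantial effect seems unlikely.

Next come the bound proteins my colleague has in mind. An independent destabilising element should still act after UPF1 depletion, and this one doesn't. The best-known position-sensitive regulators, PTBP1 and hnRNP L, protect transcripts when bound near the stop codon, and that neighbourhood is unchanged. A NanoLuc-specific factor would have to act through UPF1 and be overcome by 5% readthrough. That is possible, and GC-rich sequence may hold somewhat more UPF1 per nucleotide, but ordinary length-dependent binding already predicts the whole pattern.

I would interpret the result as good evidence that a longer 3' UTR needs more readthrough to escape nonsense-mediated decay, with 2% insufficient to offset this extension and 5% largely sufficient. A NanoLuc-specific effect is the less likely explanation. One insert cannot establish a general threshold per nucleotide, so I would add an unrelated in-frame insert of equal length before making that broader claim.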